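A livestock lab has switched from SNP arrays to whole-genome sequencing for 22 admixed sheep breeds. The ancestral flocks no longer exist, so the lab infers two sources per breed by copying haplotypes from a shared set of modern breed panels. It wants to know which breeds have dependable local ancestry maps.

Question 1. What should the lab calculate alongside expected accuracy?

Answer. Calculate the panel contrast Rst. For sources a and b, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels p, where F is Fst.

Question 2. With full sequences, why not use Fst between the sources?

Answer. The model still separates sources through donors. Equidistant panels blur even distant sources, so source Fst may barely track accuracy.

Question 3. How far can Rst be trusted?

Answer. It is a modest indicator with limited supporting evidence. Check low-ranking fits for overconfidence by simulating admixture with the true sources withheld.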